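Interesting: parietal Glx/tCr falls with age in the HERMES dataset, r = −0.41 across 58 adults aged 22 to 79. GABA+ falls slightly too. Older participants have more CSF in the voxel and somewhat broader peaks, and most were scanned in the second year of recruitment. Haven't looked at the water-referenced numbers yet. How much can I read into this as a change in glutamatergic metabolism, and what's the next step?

Not much yet. A fall in Glx with age is plausible, but this correlation (95% interval roughly −0.60 to −0.17) could also come from the denominator, tissue composition or spectral quality. Even a real fall describes pool size, and says little about glutamate turnover or signalling.

Start with the water-referenced numbers, plotting Glx, GABA+ and tCr separately against age. Creatine often rises with age, which could lower both ratios at once. If tCr rises while Glx stays flat, that is your explanation. Correct these values for CSF and tissue water content, or atrophy will produce an apparent decline, and remember that water relaxation also changes with age.

Also check which spectrum supplied the Glx. In adults, Glx from the HERMES sum spectrum tends to be more variable than from the GABA difference spectrum and can depend on linewidth, so your older participants' broader peaks could contribute to the slope. I'd favour the difference spectrum, with the sum as a sensitivity analysis, though its co-edited Glx is sensitive to frequency drift. The ordering varies between setups, so compare each estimate's coefficient of variation and its correlation with linewidth, allowing for age.

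CSF itself largely cancels in the creatine ratio, but the balance of grey and white matter doesn't, and grey matter contains more glutamate. Regress Glx on age, grey matter as a fraction of tissue, linewidth and recruitment year, and see how far the age slope moves. Check it within each year too, and look at phantom records and upgrade dates. If few young people were scanned in year two, adjustment can't separate age from date, and rescanning five or six young first-year participants would help expose a large shift.

To test linewidth directly, broaden the younger participants' spectra to match the older ones, add noise to match, and refit. If Glx/tCr falls by anything like the age difference, you have a fitting bias.

Both spectra use a long echo time, typically 80 ms, so shorter T2 with age can mimic a lower concentration. Neither reliably ranks people as short-echo PRESS does, even after rescaling or tissue correction. Short-echo data from the same voxel would be the best confirmation, even in a subset.

If the slope survives, report it as lower parietal Glx in older adults, naming the spectrum and calling it exploratory until confirmed at short echo time. A claim about metabolic flux would need something like carbon-13 spectroscopy.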